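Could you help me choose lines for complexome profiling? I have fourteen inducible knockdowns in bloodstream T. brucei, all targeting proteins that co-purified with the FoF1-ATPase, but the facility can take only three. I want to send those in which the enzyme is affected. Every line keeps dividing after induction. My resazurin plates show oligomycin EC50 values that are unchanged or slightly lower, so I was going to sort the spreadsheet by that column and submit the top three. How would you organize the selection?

Rescreen with carboxyatractyloside before choosing anything. It inhibits the ADP/ATP carrier that feeds the ATPase, and depleted cells can become tenfold or more sensitive. With oligomycin, even severe depletion may give just twofold, so your ranking could be mostly noise. Support for this is limited, so check both compounds on a known subunit knockdown. Then run induced and uninduced cells together, reaching millimolar doses, and divide the uninduced EC50 by the induced one. Shortlist lines beyond parental scatter, blot for the carrier, and submit those showing complex loss on native gels. Bigger shifts need not mean greater loss.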